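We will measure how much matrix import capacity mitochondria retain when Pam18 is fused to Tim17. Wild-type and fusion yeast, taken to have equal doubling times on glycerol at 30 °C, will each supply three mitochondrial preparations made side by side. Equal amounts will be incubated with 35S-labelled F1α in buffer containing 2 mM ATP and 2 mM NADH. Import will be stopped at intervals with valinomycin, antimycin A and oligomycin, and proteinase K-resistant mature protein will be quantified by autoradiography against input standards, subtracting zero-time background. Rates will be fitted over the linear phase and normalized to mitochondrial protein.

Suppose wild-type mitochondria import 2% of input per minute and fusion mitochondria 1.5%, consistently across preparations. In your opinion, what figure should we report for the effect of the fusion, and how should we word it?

The arithmetic gives me 1.5 divided by 2, or 75% of the wild-type rate, so I need to ask whether anything makes that ratio misleading.

My first thought is membrane potential. Presequence import depends on it, so poorly energized fusion mitochondria could import slowly with a sound translocase. That would require a drop large enough to cost a quarter of the rate, recurring in all three preparations. Equal growth on glycerol argues against a substantial respiratory defect, side-by-side isolation makes selective damage unlikely, and NADH and ATP supply both driving forces generously. Growth doesn't prove that the potentials are identical, but I see little reason to expect such a drop. A potentiometric dye comparison would matter mainly for assigning the slowdown specifically to the motor.

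I also wonder about the word "capacity". Radiolabelled precursor is normally far below saturation, so these slopes measure how efficiently trace F1α is imported. Maximum throughput could differ, and measuring it would take saturating precursor. That limits my wording but leaves the ratio intact, since linear-phase, protease-protected mature protein is an appropriate readout.

I would report a 25% reduction and write: "Mitochondria carrying the Pam18–Tim17 fusion imported F1α in vitro at 75% of the wild-type rate (1.5% versus 2.0% of input per minute for equal mitochondrial protein; three independent preparations per strain)." I would add the confidence interval and describe matrix import of this substrate as largely retained, with a modest slowing that is compatible with normal respiratory growth.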